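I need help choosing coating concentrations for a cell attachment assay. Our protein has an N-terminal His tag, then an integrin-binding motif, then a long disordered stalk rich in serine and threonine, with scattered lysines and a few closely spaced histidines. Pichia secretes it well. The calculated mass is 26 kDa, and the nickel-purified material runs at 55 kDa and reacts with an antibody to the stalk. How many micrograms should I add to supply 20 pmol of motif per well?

For intact chains, 20 pmol × 26 kDa gives 0.52 µg of polypeptide, but first establish that your material contains the motif. A cut after a stalk lysine would remove both motif and tag. The remaining stalk could still react with your antibody, run at 55 kDa because of O-mannosylation, and bind nickel, probably through its clustered histidines. Adding guanidine would not reliably exclude it. You could end up coating wells with almost no motif.

Have the 55 kDa band and any other major bands sequenced by Edman degradation, and ask about mixed starts. Any chain starting beyond the motif contributes nothing to your dose. Compare anti-His and anti-stalk blots, and inspect a stained gel for small released pieces. Check the far end with a C-terminally tagged version.

If both ends are present throughout the preparation, use 0.52 µg, measured as polypeptide. Otherwise, repeat the purification with protease inhibitors. An unchanged pattern points to cleavage before purification. If you then try a protease knockout, sequence again before coating, because another enzyme may cut nearby and leave a similar gel.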